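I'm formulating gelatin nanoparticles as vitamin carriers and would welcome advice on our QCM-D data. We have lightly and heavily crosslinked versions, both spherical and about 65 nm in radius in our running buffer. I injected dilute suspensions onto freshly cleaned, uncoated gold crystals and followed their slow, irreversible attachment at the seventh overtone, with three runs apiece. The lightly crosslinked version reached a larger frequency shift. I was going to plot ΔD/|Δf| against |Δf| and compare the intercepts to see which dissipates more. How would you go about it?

Your plan suits this experiment. The case that calls for something else is a particle held off the crystal by a tether. There, dissipation grows roughly as coverage^0.85 while frequency shift stays proportional to coverage, leaving the ratio with no reachable limit, and one compares the prefactor of ΔD = a|Δf|^0.85. Your particles attach straight to uncoated gold, so go ahead with the intercepts.

First, export every run with the same overtone and the same convention for dividing frequency by overtone number. Reference both signals to the stable buffer baseline just ahead of injection.

Second, calculate ΔD/|Δf| through the attachment phase, starting once both shifts stand well clear of noise and drift. Average the points in evenly spaced frequency bins.

Third, choose an early region in which the ratio varies linearly with |Δf|. Give this the most care. Once adsorbed particles cover more than about 5% of the area, frequency no longer counts them proportionally, and dissipation commonly passes through a maximum near 20%. Stay well short of any such maximum. Your slow attachment should provide plenty of early points, but dilute further if it does not.

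Fourth, regress the ratio on |Δf| within that region, separately for each run. The value of the line at zero estimates the acoustic ratio of an isolated adsorbed particle. Move the window's ends a little to make sure the answer is stable.

Fifth, average the three intercepts for each formulation and compare the difference with the variation between runs. Neighboring time points are correlated, so the error from a single regression will look too small. State the units, overtone and fitted range.

The formulation with the higher intercept dissipates more per unit frequency shift, regardless of how much eventually attached. Crosslinking may change both the gel's stiffness and how far it spreads on gold, so describe the result as a property of the adsorbed particle, including its contact with the surface.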